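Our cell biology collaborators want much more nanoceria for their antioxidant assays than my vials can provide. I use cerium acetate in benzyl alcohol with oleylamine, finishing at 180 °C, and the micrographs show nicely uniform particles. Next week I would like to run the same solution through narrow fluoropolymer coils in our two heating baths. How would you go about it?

The natural first attempt is to pump the solution alone, which plugs the coil. The next is to add water under pressure so it cannot boil. Add the water, but allow boiling, because steam seems to be what carries the reaction droplets through.

Combine water at 1.5 mL/min and precursor at 2 mL/min upstream of the 120 °C and 180 °C baths. Cool the stream and secure the open outlet in a vented container behind your hood shield. Expect roughly twentyfold faster production of similarly shaped but larger crystals, so measure their size before sending any.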